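The same substitution can turn up in every winning clone from a randomly mutated gene library and yet do nothing useful. A minor starting variant may have spread before selection, possibly through a cloning bottleneck. Its descendants look like separate discoveries, although they all inherited the change.

Agreement counts for little when the agreeing results have a common source. We ask users to remember this with requests like the following.

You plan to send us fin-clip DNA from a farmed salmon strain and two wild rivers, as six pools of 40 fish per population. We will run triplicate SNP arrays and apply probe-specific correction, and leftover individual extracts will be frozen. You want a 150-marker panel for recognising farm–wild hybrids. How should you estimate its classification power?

Every frequency in this design passes through a pooled array reading, and any consistent error in that step will be handed down to all the results. Your replicates, and any pools you hold out for testing, are like the related clones: they seem to be independent witnesses but inherit one bias.

With arrays, that bias tends to exaggerate divergence, possibly because rare shared alleles read as absent. It can survive probe correction and an r² above 0.99, making hybrids look too easy to identify.

Ask us to type some pooled fish individually, preferably fish not used for calibration. Calculate Fst both ways against the same comparison population. Before simulating, change pooled frequencies of 0 and 1 to 0.025 and 0.975. For each frequency f, draw from Beta(200f, 200(1 − f)), keeping the first value closer to the other population's frequency. Confirm that panel Fst falls by at least the inflation you measured.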